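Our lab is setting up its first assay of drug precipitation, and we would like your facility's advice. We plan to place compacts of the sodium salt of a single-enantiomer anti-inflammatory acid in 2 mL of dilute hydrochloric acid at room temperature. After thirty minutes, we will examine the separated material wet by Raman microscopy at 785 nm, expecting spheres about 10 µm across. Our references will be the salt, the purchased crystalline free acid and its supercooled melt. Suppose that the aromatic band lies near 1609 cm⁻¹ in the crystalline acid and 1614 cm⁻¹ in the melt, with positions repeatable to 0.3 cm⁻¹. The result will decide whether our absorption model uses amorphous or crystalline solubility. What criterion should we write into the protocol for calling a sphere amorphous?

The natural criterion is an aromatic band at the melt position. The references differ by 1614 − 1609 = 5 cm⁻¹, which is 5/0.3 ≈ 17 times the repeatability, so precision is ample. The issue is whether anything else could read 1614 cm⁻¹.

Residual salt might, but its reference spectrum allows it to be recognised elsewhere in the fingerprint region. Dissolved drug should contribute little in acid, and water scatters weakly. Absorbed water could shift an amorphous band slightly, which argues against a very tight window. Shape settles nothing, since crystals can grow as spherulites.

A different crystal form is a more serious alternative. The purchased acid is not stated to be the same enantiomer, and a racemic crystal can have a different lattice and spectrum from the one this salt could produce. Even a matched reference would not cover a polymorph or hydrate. What would exclude a crystal for which there is no reference? The aromatic band reflects the ring's local surroundings, so another lattice could place it at 1614 cm⁻¹. Comparing the whole spectrum helps, but the size of an unknown form's differences cannot be specified beforehand, and remaining liquid could mask them. The criterion therefore needs a separate test of order.

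A single enantiomer crystallises without an inversion centre, so its crystals should generally give second harmonic generation, whereas an amorphous phase gives no bulk signal. Birefringence between crossed polarisers provides a simpler test if that equipment is unavailable.

The protocol should call a sphere amorphous only when its whole spectrum, including the C–H region, matches the melt in positions and widths, and the same wet sphere shows no optical evidence of order at sampling. Ordered spheres are crystalline or mixed, and all others are unassigned. The one precaution is to rotate the sample or polarisation, since an unfavourably oriented crystal can look dark.

Agreement gives good confidence, although trace crystallinity could escape. Amorphous solubility is justified only if passing spheres dominate, and only for this medium at thirty minutes.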